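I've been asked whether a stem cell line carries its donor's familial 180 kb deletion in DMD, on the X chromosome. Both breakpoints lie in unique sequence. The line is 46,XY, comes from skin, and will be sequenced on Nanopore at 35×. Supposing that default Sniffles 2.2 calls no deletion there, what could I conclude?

I'd be trusting an absence from a filtered list, and fixed requirements can erase real cases. Listeria typing that demands patterns from two enzymes loses whole strains that one enzyme won't cut, possibly because of methylation.

But the true case has to be at risk of failing the requirement. Sniffles rejects deletions over 50 kb when central depth exceeds about 0.66 of flanking depth. At PRKN, the other chromosome's reads put a heterozygous deletion near 0.5, so uneven coverage can eliminate it even while a smaller deletion is called.

This line has only one X. No second copy would supply reads inside the deletion, and the ratio would be near zero, nowhere near the ceiling. I'll use the defaults and, if the run passes routine quality control with no call, report the familial deletion as not detected.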